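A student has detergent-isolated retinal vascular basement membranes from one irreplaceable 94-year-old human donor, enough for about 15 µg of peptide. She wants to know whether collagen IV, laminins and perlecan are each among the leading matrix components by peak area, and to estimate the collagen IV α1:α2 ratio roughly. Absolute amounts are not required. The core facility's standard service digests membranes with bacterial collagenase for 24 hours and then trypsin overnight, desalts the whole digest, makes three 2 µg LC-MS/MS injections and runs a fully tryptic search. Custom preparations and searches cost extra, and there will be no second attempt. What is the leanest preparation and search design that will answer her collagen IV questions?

The main worry is that collagen IV could look scarce because of how it was digested. Bacterial collagenase cuts the triple helix into short fragments with non-tryptic ends, most of which will be lost on desalting or missed by a fully tryptic search. However, each chain also has a C-terminal NC1 domain of about 230 residues that survives collagenase. Since the whole digest is kept, those domains remain available to yield ordinary tryptic peptides.

Is that enough for her ranking? NC1 is roughly a seventh of each chain, so summed peak area will understate collagen IV relative to laminins and perlecan. That would matter for mass fractions, but she only asks whether it is among the leaders, and such a major structural component should remain prominent. Dropping collagenase to preserve helical peptides would risk poor solubilization, because a 94-year-old's membranes will be heavily cross-linked. A semi-tryptic search with hydroxyproline would add coverage she does not need.

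A skewed ratio could also reflect peptide behavior instead of composition. Each α1 and α2 chain carries exactly one NC1 domain, and their sequences differ enough to give unique peptides, so the domain is a fair counter of chains. Cross-links and glycation will remove some peptides, and ionization efficiencies differ, but using several per chain should support a rough comparison with the expected 2:1. A modest departure would not establish unusual biology.

NC1 is compact and disulfide-bonded, so trypsin needs it unfolded. Reduction and alkylation are normally routine, but your description does not mention them. Material is not limiting, since three injections consume 6 µg and leave about 9 µg.

Use the standard service and its fully tryptic search, confirming beforehand that it includes denaturation, reduction and alkylation before trypsin. Estimate α1:α2 from the mean areas of the three strongest chain-unique NC1 peptides for each chain. I am fairly confident this will answer both collagen IV questions without custom work.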